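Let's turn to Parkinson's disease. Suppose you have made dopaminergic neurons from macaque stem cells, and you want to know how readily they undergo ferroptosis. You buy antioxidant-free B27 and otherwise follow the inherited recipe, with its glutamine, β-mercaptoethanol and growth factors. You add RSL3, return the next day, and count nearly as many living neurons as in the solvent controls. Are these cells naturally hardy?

Survival reflects the medium as well as the cell. β-Mercaptoethanol can mask ferroptosis even with antioxidant-free B27, and even though RSL3 hits GPX4 downstream of cysteine supply. So titrate RSL3 on sister cultures with and without that thiol, removing it from both the wells and the drug dilutions. Normalize each arm to its own healthy solvent controls, and judge sensitivity from the curve without it. The evidence comes from mouse motor neurons, and results elsewhere are mixed, so let those two curves tell you whether it holds for your cells.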